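**Scheduling work that depends on cloned cDNA**

A microbiologist would naturally assume that a nearly full-length draft genome holds nearly every transfer RNA gene. With short unpaired reads, however, many disappear, because they cluster in repeats that the reads cannot span. Greater depth leaves the loss intact.

Adding long reads may not suffice either. In bacteria with extreme GC content, assemblers that start from short reads can still omit entire gene clusters, possibly through library bias or repeat collapse.

Both outputs look complete while consistently lacking particular sequences.

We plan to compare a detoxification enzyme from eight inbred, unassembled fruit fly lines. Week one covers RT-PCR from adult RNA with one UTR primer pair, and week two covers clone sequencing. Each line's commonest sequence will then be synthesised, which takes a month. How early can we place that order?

The order rests on one route of recovery, whose omissions more sampling cannot repair. Amplification corresponds to assembly, and a poorly copied transcript to the missing genes, so we could spend a month making a minor isoform.

Plants show that inbreeding doesn't prevent this. Duplicated first exons with different 5′ UTRs can amplify so unequally that the primer settles the majority. For these flies it remains a suspicion, which the schedule should test.

1. In week one, amplify every line separately with two non-overlapping 5′ UTR primers and a common reverse primer.
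2. In week two, sequence and tally about twelve clones per primer.
3. Order then if both support one sequence and no alternative recurs, splice variants aside.
4. Otherwise, hold that line's order until sequencing of the locus and upstream region assigns each form to a copy or allele.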